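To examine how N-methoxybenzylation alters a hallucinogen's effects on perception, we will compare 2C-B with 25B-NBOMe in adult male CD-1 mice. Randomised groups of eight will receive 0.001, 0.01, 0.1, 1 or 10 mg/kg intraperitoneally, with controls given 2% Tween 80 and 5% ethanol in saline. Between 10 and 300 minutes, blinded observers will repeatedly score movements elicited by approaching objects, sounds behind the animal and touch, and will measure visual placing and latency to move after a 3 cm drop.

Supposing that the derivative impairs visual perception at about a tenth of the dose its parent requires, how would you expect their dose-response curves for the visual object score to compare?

Your visual object score comes from rodent neurological screening, and it relies on an animal that can see a nearby object and can turn or withdraw in response. CD-1 mice are albino and have poor acuity, which would matter for fine patterns or distant cues. A close, approaching object is a much coarser stimulus, though, and both drugs are tested against the same baseline. Vision would have to be poor enough to leave controls near the floor to hide the difference, which is unlikely and would be obvious in your vehicle group.

The more serious question is movement, since a mouse that sees the object but cannot respond also scores low. To create or erase a tenfold potency difference, motor suppression would have to occur at or below the doses that affect vision. The response needs only a small head or body movement, and with these serotonergic phenethylamines I would expect marked motor impairment mainly towards the top of your range, if at all. Your design also lets you see it: a falling visual score with preserved touch and sound responses and normal latency to move after the drop is hard to attribute to immobility. If everything falls together at 10 mg/kg, that point is less specifically visual, but it would not undo a separation at lower doses.

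I would expect both curves to fall with dose, with 25B-NBOMe shifted about one log unit to the left of 2C-B, which is one step in your series. For example, 0.1 mg/kg of the derivative should give about the impairment seen with 1 mg/kg of the parent, compared at their times of peak effect. The curves should meet near vehicle values at ineffective doses, separate most in the middle, and may converge if both reach a plateau. Greater potency alone does not imply a deeper or longer-lasting maximum effect, and tenfold spacing will give only an approximate potency ratio.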